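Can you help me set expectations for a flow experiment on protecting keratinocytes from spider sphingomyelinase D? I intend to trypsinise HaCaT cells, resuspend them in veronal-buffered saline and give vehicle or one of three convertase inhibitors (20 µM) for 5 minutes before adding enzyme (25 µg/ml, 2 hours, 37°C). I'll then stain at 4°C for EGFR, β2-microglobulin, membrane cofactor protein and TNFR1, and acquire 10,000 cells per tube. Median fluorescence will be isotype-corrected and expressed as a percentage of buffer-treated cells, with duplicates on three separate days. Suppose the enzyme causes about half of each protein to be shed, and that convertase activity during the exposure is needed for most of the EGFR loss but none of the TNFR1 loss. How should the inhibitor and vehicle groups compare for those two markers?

I'll start with trypsin, which can clip surface receptors and stimulate some shedding as well as detach cells. Every tube shares that treatment, so it should mainly reduce the starting signal. To spoil the comparison, it would have to push staining close to the isotype level. That is unlikely for abundant EGFR after a brief, quenched treatment, although the dimmer TNFR1 signal will be noisier and is worth checking in buffer-treated cells.

Next I wonder whether the inhibitors could raise receptor levels by slowing normal turnover. To move EGFR from 50% to around 85% without affecting induced shedding, they would need to raise its baseline by about 70% in two hours. That is implausible for cells in a simple saline buffer with little support for synthesis. Inhibitor-only tubes would measure any smaller shift.

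I also consider whether the buffer or solvent changes enzyme activity. Sphingomyelinase D needs magnesium, so carried-over EDTA could inhibit it, but the assumed 50% shedding means it is working under these conditions. Veronal and solvent are shared between groups, and staining at 4°C limits further shedding and uptake.

With enzyme plus vehicle, I therefore expect both markers at about 50% of buffer-treated cells. Effective convertase inhibitors should hold EGFR at roughly 80 to 90%, while TNFR1 stays near 50%, indistinguishable from vehicle. The three compounds may protect EGFR unequally because their potency and cell entry differ, but they remain present throughout the exposure, so the short preincubation should not erase that contrast.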